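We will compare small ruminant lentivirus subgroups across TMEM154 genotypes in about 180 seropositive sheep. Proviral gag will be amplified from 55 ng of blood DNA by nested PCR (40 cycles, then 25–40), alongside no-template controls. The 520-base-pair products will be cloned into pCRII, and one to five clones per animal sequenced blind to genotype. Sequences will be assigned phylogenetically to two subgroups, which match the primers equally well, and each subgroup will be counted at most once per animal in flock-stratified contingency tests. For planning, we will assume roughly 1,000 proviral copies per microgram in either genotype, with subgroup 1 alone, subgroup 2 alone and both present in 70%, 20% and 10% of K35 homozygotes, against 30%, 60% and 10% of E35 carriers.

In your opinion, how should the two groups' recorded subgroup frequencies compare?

I'll start with whether there is enough template. At 1,000 copies per microgram, 55 ng holds about 55 proviruses, so the chance of an empty reaction is negligible. Even an animal with a tenfold lower load would supply five or six copies and give an empty tube less than 1% of the time. Dropout would matter at around one or two copies per reaction, far below the load assumed for either genotype.

Next I wonder about the 65 to 80 cycles. Roughly 35 doublings take 55 copies to a plateau near a trillion, so the reaction will saturate. That erases information about load, but I only need sequence identity, and equally matched primers should roughly preserve the subgroup proportions. A few polymerase errors in 520 bases won't change an assignment, and chimeras between subgroups can only form in dual infections.

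The tighter bottleneck is sampling one to five clones from those 55 templates. With an even mixture, I would never detect both subgroups with one clone, but would do so 75% of the time with three and 94% with five. With a 90:10 mixture, even five clones reveal both only about 41% of the time. Many dual infections will therefore be recorded as single. However, they make up just 10% of each group, so any subgroup's frequency can lose at most ten points, and probably only two to five in both groups alike, against a 40-point difference.

I therefore expect the recorded frequencies to show the true contrast. Subgroup 1 should appear in roughly 75–80% of K35 homozygotes and 35–40% of E35 carriers, and subgroup 2 in roughly 25–30% and 65–70%, respectively. Dual infections will be recorded in perhaps 3–6% of each group. With both genotypes reasonably represented within flocks, 180 sheep should readily reveal the association.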